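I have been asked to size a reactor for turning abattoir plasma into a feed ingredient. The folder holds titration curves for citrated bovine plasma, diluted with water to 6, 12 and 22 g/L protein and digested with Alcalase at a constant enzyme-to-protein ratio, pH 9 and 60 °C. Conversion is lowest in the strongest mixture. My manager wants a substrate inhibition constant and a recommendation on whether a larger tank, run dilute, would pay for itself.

Before I fit anything, I need to know whether protein causes that decline. Adding water changed the salts and anticoagulant too. I cannot even use 6 g/L as my uninhibited reference, since every run carried the same amount of small solutes per unit of enzyme. Those solutes can cost about a third of the measured hydrolysis in dilute plasma, and more in stronger mixtures. I could end up recommending a huge tank that recovers little of the loss.

So I need some bench work first.

1. I will split one lot of plasma, keep part untreated, and dialyse the rest cold against distilled water with a membrane near 14 kDa.
2. I will change the water until its conductivity stays near that of fresh water, about 1 µS/cm.
3. I will assay protein again, because dialysis changes its concentration, and base dilutions and enzyme doses on that value.
4. I will digest both preparations at 6 and 22 g/L at least.
5. I will calculate the percentage degree of hydrolysis as 100 × V × N / (m × 0.992 × 8.3), with V in mL of base, N its normality and m in grams of protein. A free amino group assay will help rule out a titration artefact.

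If the decline vanishes after dialysis, I have no substrate inhibition constant to report. The useful costing then compares a smaller tank plus desalting with a larger tank without it. If the plant will take untreated plasma regardless, I must size from the untreated curves.

Before settling on a loading, I will also compare peptide sizes at matched conversion, since the products may differ. The evidence for this effect covers one enzyme and one plasma source, so my own paired runs will decide. I will not blame citrate unless adding it back reproduces the loss.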